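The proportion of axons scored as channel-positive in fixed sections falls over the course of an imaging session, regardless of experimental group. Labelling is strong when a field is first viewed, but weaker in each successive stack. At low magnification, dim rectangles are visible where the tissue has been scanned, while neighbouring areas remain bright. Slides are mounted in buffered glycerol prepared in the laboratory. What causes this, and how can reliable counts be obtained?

This is photobleaching. The dim rectangles are the scanned fields, and buffered glycerol without antifade offers little protection, so weakly labelled axons fade below your scoring threshold.

1. Change the mountant. Float the coverslips off in PBS and remount in ProLong Diamond, curing for 24 hours, or in 90% glycerol buffered to pH 8 to 8.5 with 0.5% n-propyl gallate.
2. Reduce exposure. Find and focus using a structural marker, then image the ion channel label first. Start around 1% laser power, raise the gain as needed, and average no more than twice.
3. Take one stack per field, with identical settings and no overlap. Score saved images blind, and alternate experimental groups through the session.
4. If fading persists, replace vulnerable dyes such as FITC with Alexa Fluor 488 or 568, or use a spinning disc microscope.

To check the fix, take five consecutive stacks of a spare field and plot background-subtracted intensity, aiming for no more than a few percent loss per stack. The positive fraction should also stop falling with acquisition order.

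Remounting will not restore bleached fluorophores, so exclude counts from repeated or overlapping scans. First stacks of previously unexposed fields should still be usable, and you can replace the rest from untouched areas or newly stained adjacent sections.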